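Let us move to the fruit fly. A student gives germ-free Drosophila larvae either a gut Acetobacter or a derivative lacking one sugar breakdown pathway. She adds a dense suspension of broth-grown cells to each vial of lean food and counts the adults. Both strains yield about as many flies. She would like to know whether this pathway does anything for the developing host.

Most of us would add vials or start weighing flies. Neither removes the nutrients probably arriving inside all those cells, which could substitute for the pathway. She should also start washed bacteria sparsely, forcing them to grow from the food. Try about 10³ beside 10⁸ CFU/mL, raising the lower dose if the parent fails. Then plate food and larvae to confirm equal proliferation and colonisation. Fewer flies only at the low dose, with normal counts, indicate a concealed contribution. The evidence comes from mosquitoes and fatty acid breakdown, so this comparison must establish whether flies behave likewise.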